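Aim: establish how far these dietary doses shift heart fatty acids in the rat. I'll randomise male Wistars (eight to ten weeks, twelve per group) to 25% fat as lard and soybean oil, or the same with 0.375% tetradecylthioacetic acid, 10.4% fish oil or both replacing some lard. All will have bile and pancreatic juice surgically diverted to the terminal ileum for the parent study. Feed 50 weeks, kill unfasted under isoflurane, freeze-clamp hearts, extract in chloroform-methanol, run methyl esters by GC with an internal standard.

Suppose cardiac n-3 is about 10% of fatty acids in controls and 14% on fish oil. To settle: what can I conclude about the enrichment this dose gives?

Follow a fish oil triglyceride through one of your rats. It leaves the stomach only partly digested and would normally meet bile salts and pancreatic lipases within minutes. Here it travels through the jejunum and most of the ileum without either. Lingual lipase frees some fatty acids, and some uptake occurs without micelles, but much of the EPA and DHA stays in oil droplets. These meet the digestive secretions only at the terminal ileum, with little absorptive surface left, so a substantial share will pass into the faeces.

Could the heart still receive enough? The gut will adapt over 50 weeks, and cardiac DHA incorporation saturates at fairly modest intakes, so a generous dose could mask considerable loss. Your numbers suggest that it hasn't. As a rough estimate, I would expect intact rats eating 10.4% fish oil to reach 25 to 35% cardiac n-3, far above 14%. Operating on the controls too doesn't cancel the problem, because the surgery reduces delivery of the very supplement you are testing. It may also alter energy balance, essential fatty acid status and tetradecylthioacetic acid uptake.

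Once in the heart, our fatty acid sits mostly in membrane phospholipid that turns over across days to weeks. A last meal and a few minutes of isoflurane will barely shift that pool, and freeze-clamping preserves it, so I would trust the measurement.

You can conclude that this diet raised cardiac n-3 by four percentage points, or 40% in relative terms, in rats with biliopancreatic diversion. That probably substantially underestimates what the dose does in a normal rat. To meet your aim, feed intact or sham-operated animals the same diets. Food intake, faecal fatty acid output and red cell n-3 would document the absorption deficit in the diverted rats, but would not give you a reliable correction factor.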